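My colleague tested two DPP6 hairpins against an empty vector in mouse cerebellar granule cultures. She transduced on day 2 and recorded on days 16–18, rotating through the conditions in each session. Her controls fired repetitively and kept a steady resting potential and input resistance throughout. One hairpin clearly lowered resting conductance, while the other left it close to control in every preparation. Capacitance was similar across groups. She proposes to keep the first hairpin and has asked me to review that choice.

Her choice is sound, and she should go ahead with the first hairpin.

Before accepting that a hairpin does little in these neurons, it is worth looking at the age of the culture. Around days 8–10, their electrical properties are still changing, and DPP6 knockdown has much less effect on conductance than it does at about two weeks. A working construct can then look inactive. Matching controls by day or dividing by capacitance does not help, because the missing difference has not yet appeared.

Her recordings come from days 16–18, and the steady resting properties and repetitive firing of her controls show that the cultures had matured. The weak result for the second hairpin therefore cannot be put down to early recording, and there is no reason to repeat the work in older cells.

She can finish with the ordinary analysis. That means calculating G = ΔI/ΔV from small steps near rest, comparing each hairpin with the empty vector within each preparation, and reporting those differences with confidence intervals.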